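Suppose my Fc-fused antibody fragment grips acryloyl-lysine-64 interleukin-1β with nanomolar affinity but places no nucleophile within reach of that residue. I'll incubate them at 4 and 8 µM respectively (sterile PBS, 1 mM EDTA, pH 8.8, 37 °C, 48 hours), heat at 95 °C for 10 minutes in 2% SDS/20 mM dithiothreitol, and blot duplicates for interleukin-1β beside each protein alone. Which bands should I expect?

At these concentrations, nanomolar affinity means the antibody's sites will be largely occupied. But binding alone won't survive hot SDS and dithiothreitol, so a shifted band needs a covalent bond. Acryloyl-lysine is a weak Michael acceptor that depends on a nucleophile being held beside it, and this complex supplies none.

I do wonder whether two days at pH 8.8 could join the proteins through random collisions. A few dozen lysines per antibody give roughly 0.2 mM amine. With a rough effective rate constant of 10^-5 to 10^-4 per molar per second over 170,000 seconds, I get only about 0.03 to 0.3% conversion. That might show on a heavily exposed blot, but it wouldn't make a substantial band.

Thiols react faster, but the antibody's cysteines are mostly in disulfides, and those of interleukin-1β are poorly accessible. Any scrambled disulfides will be reduced before loading. A trace of interleukin-1β dimer near 35 kDa would also appear in its own control lane. Likewise, the antibody-only lane will reveal any recognition of the Fc by the secondary antibody.

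So I expect one main band at about 17 to 19 kDa, depending on tags, in both mixture duplicates and at similar intensity in the interleukin-1β-only lane. The antibody-only lane should be blank. There should be no appreciable adduct at the mass of one fusion chain plus interleukin-1β, which would be roughly 70 to 75 kDa for an scFv-Fc.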